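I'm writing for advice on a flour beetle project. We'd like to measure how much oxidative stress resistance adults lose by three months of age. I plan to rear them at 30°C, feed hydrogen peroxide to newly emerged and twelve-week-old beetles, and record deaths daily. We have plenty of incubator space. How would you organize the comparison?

Add beetles aged one, two, four and eight weeks, and test all six ages together on peroxide and, separately, heat. The youngest adults need not be the strongest. In C. elegans kept at 20°C on FUdR, juglone plate survival peaks near day 3 and is poorer on day 1 than day 12, so comparing the extremes misses the decline.

Even worm results differ between labs, so consider your beetles' peak unknown until this series locates it. Then report the twelve-week loss from the most resistant age in each assay.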